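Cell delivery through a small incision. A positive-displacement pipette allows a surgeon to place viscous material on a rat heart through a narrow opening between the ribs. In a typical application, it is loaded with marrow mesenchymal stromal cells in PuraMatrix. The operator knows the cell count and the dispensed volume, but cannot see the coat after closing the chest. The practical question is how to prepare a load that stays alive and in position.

Leave the peptide acidic. Just before loading, mix 1.6–2.0% peptide in about 10% sucrose with an equal volume of cells in Hanks' balanced salt solution. The resulting 0.8–1.0% gel stays in place, and the cells tolerate its pH of 4–5 for an hour. Prior neutralization with NaOH causes clumping and kills more cells. Sonicating the clumps restores viability, but yields material that sticks to slides and is shed from the heart within an hour. Because the evidence is limited, verify survival by staining and retention on a beating heart.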